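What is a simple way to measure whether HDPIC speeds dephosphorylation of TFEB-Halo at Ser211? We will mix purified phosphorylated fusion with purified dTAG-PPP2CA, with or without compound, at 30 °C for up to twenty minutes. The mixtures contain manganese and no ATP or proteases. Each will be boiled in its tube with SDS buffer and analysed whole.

Best answer: Rephosphorylation by a stray kinase needn't concern you, since there is no ATP.

A compound that binds the substrate does raise another question, because losing substrate can pass for losing phosphate. In cells, chloroalkane bridges such as HDPIC deplete TFEB-Halo without detectably dephosphorylating it. Whatever the unexplained mechanism, that requires protein to be destroyed, made more slowly or left out of the sample. Your tubes hold a fixed amount, nothing digests it, and everything gets analysed.

An ordinary phospho-Ser211 blot will therefore do. Start with equal substrate, stop reactions at several times, and compare the signal's decline with and without HDPIC.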